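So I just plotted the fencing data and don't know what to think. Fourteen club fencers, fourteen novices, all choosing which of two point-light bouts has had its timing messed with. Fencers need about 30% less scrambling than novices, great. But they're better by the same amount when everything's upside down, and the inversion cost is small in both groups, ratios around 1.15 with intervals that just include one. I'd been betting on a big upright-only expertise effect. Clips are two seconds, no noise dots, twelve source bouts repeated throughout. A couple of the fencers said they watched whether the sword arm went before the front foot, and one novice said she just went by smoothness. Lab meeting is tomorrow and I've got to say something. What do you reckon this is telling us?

I reckon your fencers are better at spotting a timing cue that survives inversion, probably arm before foot. Tomorrow, say that they need 30% less scrambling, with no evidence that the advantage is upright-only. Show the interaction's interval, since fourteen per group could miss a modest one.

Then offer three explanations, likeliest first:

1. Fencers know the arm and foot rule. Foils preserving that timing should shrink their advantage.
2. They are better at spotting generic cues such as smoothness. Their advantage should then extend to non-fencing actions.
3. They learned the twelve bouts faster. The gap should then grow across trials and shrink with new bouts.

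Tonight, plot early against late trials to check the third, and propose the first as your next experiment.

Check whether your scrambler shifts whole limbs, too. That can leave little inversion cost in either group, probably because both bouts still look human. If so, pilot desynchronizing the joints within each limb.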